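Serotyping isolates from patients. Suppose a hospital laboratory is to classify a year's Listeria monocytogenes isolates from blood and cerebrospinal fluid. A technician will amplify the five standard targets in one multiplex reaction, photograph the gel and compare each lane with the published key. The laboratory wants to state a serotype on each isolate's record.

One pattern, prs plus LMOf2365_2059 alone, must be read provisionally. It normally indicates 1/2b, 3b or 7, but also appears in 4b strains of sequence type (ST) 782 and certain 1/2a strains, whose markers no longer track their antigens. The fraction misread remains undetermined. Repeated or simulated PCR reproduces the error. Accept the pattern when independent typing places the isolate in an established 1/2b clone, such as ST5. Otherwise, name the serotype only after testing with both O and H antisera, or clustering with serotyped references by core-genome multilocus sequence typing.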